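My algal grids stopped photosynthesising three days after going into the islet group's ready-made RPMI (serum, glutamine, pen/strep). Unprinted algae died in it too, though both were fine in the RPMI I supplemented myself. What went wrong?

My best bet is the streptomycin. Chloroplast ribosomes resemble bacterial ones, so it blocks production of the proteins needed to keep photosystem II repaired. The usual 100 µg/mL is enough to kill many green algae over a few days, and the unprinted cells dying clears the ink and printing. This assumes your own RPMI had no pen/strep, so check that first.

If yours contained the same dose, look next at the serum, particularly if theirs is a different lot or concentration, or wasn't heat inactivated. Less likely is ammonia from glutamine breaking down in an old bottle, which fresh medium would fix.

To tell these apart, put free algae in triplicate wells of your RPMI, yours plus their pen/strep, yours made with their serum, and their complete medium. Keep light, temperature and starting density identical, and follow Fv/Fm or oxygen production daily for four days. If the pen/strep wells decline alongside their medium, you have your answer. If only their complete medium fails, try a fresh bottle and ask about other additives, especially amphotericin B, which can also harm algae.

For the next print, ask the islet group to set aside medium before adding antibiotics. Islets do fine without them given careful handling, but wash them two or three times before they meet the algae. If the group wants some cover, penicillin alone at 100 U/mL or ampicillin at 50 to 100 µg/mL is usually tolerated by green algae, and you can include either in the same test plate. Avoid swapping to gentamicin or kanamycin, which also hit chloroplast ribosomes.

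Reprint from a healthy stock, since the exposed grids are unlikely to recover reliably even if they still look green.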